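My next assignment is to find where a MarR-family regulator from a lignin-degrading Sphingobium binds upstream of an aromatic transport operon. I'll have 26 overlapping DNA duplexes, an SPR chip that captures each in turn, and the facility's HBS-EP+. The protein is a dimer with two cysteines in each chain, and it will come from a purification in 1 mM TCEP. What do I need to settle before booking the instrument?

The cysteines decide my buffer. HBS-EP+ has no reductant, and an oxidized MarR protein can give strong signals on every probe, burying its specific sites. I could come away believing it has no sequence preference. I don't know that this Sphingobium protein behaves that way, but the precaution costs little.

I'll therefore put fresh 1 mM DTT into both the running buffer and the protein dilutions from the first injection. I won't count on TCEP from the purification to do that job.

I'll inject 10, 100 and 1,000 nM protein at 50 µL/min, allowing 60 seconds for binding and 60 for dissociation. The top concentration stays, since a real site may be weak.

If all 26 duplexes respond, I'll run one batch with and without DTT before saying anything about specificity. Should binding remain everywhere, I'll try dilution, salt or competitor DNA and look for aggregates. If nothing binds with DTT, I'll try more protein and consider whether binding needs oxidation. If DTT gives a few distinct positives, I'll align those and map the site in that buffer.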